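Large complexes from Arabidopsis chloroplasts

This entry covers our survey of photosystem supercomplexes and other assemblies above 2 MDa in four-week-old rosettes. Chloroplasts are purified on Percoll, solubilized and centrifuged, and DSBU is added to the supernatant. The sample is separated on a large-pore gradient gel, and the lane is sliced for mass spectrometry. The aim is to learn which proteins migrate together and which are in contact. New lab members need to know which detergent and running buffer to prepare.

1. Solubilize with digitonin as usual, because a mild detergent preserves complexes that have no covalent support yet. Chloroplasts largely resist digitonin when they are treated with DSBU before extraction, and those samples need 1% SDS. Here DSBU goes into the supernatant, so it cannot hinder extraction.
2. Clear the lysate and then cross-link it, keeping this order so that the complexes are already in solution when they react.
3. Run the normal blue native gel with Coomassie in the cathode buffer, because the dye supplies the charge that digitonin lacks.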